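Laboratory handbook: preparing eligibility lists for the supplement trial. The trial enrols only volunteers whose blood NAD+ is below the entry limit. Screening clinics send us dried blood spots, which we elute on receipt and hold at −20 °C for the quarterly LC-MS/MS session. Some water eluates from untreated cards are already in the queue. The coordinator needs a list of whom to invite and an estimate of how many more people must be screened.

Inactivate enzymes before storing extracts, and never turn a volunteer away on a high result from an unvalidated, stored water eluate. Such eluates can double or almost triple their NAD+ while frozen, making eligible people look ineligible and inflating the screening target.

1. Issue guanidinium-coated cards, because they guard against this increase. Keep them cold and extract promptly, because NAD+ still falls on the card.
2. Elute with labelled internal standard in water, then add two volumes of acetonitrile before freezing. Later addition cannot remove NAD+ already formed.
3. Verify card and extract holding times separately, accepting 100 × stored/initial values of 85–115%. Include low-NAD+ donors, for whom evidence is lacking.
4. Compare with immediately extracted paired blood near the entry limit, where errors change invitations.
5. Replace queued water eluates with new collections or spare spots whose storage is validated, since no single factor corrects them.
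6. Build the list from valid results only. Divide the remaining places by the eligible fraction to estimate the minimum further screening.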